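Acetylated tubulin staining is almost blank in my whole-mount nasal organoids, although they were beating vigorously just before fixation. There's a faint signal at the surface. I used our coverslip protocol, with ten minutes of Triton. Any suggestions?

The antibody probably isn't getting in. They were beating, so the cilia are there, but in Matrigel they usually face the lumen, and ten minutes of Triton is too little for a whole organoid.

- Remove the Matrigel with cold recovery solution, then fix in 4% PFA for 30 to 45 minutes.
- Permeabilise in 0.5% Triton for one to two hours, then block.
- Rock with primary for 24 to 48 hours at 4 °C and secondary overnight, keeping 0.2% Triton throughout and washing for several hours after each.

You can permeabilise and restain any unmounted organoids. Crack a few open as a control: bright cilia there confirm an access problem. If those are blank too, test the antibodies on ciliated cells. Cryosections are a reliable fallback.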